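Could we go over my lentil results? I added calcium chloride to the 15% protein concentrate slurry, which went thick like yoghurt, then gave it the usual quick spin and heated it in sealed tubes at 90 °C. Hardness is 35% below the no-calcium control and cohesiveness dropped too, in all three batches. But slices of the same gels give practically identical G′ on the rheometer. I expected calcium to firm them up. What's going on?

My best bet is trapped air. Calcium can turn the slurry into a weak gel that holds on to bubbles, so the quick spin that clears your control probably no longer does the job, batch after batch. Bubbles expand and merge into voids on heating and start cracks during compression, lowering hardness and cohesiveness. G′ is measured at tiny strains and is much less sensitive to a few holes, so these results don't yet show that calcium weakens the protein network.

There are three causes worth separating:

- Trapped air would show as holes on a cut face and a lower density. Degas the slurry before adding calcium, while it still flows, then stir the calcium in gently. If you degas by spinning, remix gently afterwards, as settling would change the protein concentration.
- Calcium may have clumped the protein before heating, as the thickening suggests. This can give a coarse gel that is equally stiff but breaks earlier, and it would look grainy and weep more. Use less calcium and add it slowly as a dilute solution, or try calcium sulfate, which dissolves gradually.
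- The pH may have fallen, since calcium binding releases protons, and that also encourages clumping. Measure it after addition and adjust it to match the control.

The quickest check is to slice both gels, photograph the cut faces side by side and weigh equal volumes of the two spun slurries. On the rheometer, G′ above G″ in the unheated slurry warns that it can hold air. Also overlay your compression curves. Matching early slopes followed by an earlier break would confirm that the calcium gels are more brittle, though either bubbles or clumps could do that.

Next time, make control and calcium gels at matched pH, each with the usual spin and with thorough degassing before the calcium goes in. Degassing first isn't a sure fix, so check that the voids really decrease. If they do and hardness recovers, air was probably responsible. If bubble-free gels are still weak, the effect is real, and I would try 0, 5, 10 and 20 mM, since any firming tends to peak at a modest dose. Add a strain sweep to your rheometer run, as it can reveal earlier breakdown that G′ alone misses.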